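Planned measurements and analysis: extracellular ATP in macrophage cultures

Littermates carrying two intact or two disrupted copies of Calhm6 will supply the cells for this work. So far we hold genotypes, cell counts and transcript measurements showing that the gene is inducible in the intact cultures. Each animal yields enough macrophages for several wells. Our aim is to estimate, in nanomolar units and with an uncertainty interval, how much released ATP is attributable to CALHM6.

Collection will span the first three hours of activation. A short calcium-free pulse is unsuitable because, unlike CALHM1, CALHM6 yields no measurable ATP under that treatment even when highly induced. It appears to be held within the cell until it is moved to the membrane.

Previously unstimulated cells will be seeded in 48-well plates at 150,000 per well, in medium with normal calcium and magnesium. Every well will contain the ectonucleotidase inhibitor ARL 67156 at 1 mM for the entire incubation at 37°C. Half will simultaneously receive LPS at 100 ng/ml and poly(I:C) at 50 µg/ml. No medium will be exchanged before luciferase measurement against medium-matched standards.

Each mouse will contribute one value, its stimulated mean minus its unstimulated mean. We will report the difference between genotype averages with a 95% confidence interval. Since this may be only around ten nanomolar, LDH and three-hour ATP spike controls will assess leakage and loss.

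The procedure has had little validation, so a preliminary time course will check the collection window. A positive estimate will not establish that calcium is required.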